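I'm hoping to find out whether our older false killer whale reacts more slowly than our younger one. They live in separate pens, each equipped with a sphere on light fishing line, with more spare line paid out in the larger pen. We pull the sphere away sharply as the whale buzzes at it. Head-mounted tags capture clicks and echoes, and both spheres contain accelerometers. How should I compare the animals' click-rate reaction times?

Align every trial on the whale's own echoes. Taking up slack and rotating a sphere triggers its accelerometer while scarcely affecting its echo. That interval can rival the reaction time and may differ between pens, so sensor timing could create an apparent difference between whales.

Plot the echo envelope after each click as a column of range against time. Retain trials with a clear, pointed V, and call the minimum range time zero. For each whale, find the first subsequent 50 ms bin where the share of positive click-interval changes exceeds chance. Build that baseline from 1,000 random trial pairings, imposing one trial's buzz-start-to-zero delay on its partner.

Use the accelerometers to compare pulls of similar strength, measured as root-mean-square acceleration, without gravity, over 500 ms from the first jolt.

We can only infer that the whales miss the early motion, so measure its duration in each pen and verify that echo level and slope barely change. If turns are rounded or responses come by zero, give latencies from the first slope change too.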